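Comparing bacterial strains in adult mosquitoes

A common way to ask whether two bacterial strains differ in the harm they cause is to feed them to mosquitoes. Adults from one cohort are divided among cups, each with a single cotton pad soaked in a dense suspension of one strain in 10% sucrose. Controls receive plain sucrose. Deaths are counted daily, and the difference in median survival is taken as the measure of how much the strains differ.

With nothing else to drink, mosquitoes die from water restriction as well as infection. Controls cannot correct for this, because their sucrose supplies clean water. The distortion is unequal: water may add a few days with a virulent strain but over a week with an attenuated one, so withholding it can shrink their difference.

Give every cup a separate sterile water feeder throughout, and keep matched cups without one. Report both conditions and each treatment's median survival with water minus that without. Evidence for these sizes is limited, so measure your own.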